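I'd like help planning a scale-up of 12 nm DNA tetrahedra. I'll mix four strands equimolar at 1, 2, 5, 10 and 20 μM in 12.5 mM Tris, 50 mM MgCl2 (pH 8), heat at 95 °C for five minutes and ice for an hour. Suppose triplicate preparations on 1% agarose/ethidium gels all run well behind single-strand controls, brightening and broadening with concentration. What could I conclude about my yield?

I first ask what running behind a single strand shows. A tetrahedron would do that, but so would partial assemblies, dimers and larger networks. With 12 nm edges, I estimate roughly 210 base pairs per tetrahedron, a size at which 1% agarose separates related structures poorly. The control tells me that strands have associated, without telling me what they made.

Can I assume the same fraction folds correctly at every concentration? Closing a tetrahedron is intramolecular, whereas capturing another strand or partial assembly gets faster with concentration. Going from 1 to 20 μM favors that competing route roughly twentyfold, and cooling on ice traps the products. The 50 mM magnesium is workable around 1 μM, but it screens repulsion and stabilizes contacts between assemblies, so using the same buffer throughout doesn't make its effect cancel. I expect oligomers and aggregates to take a substantial share, possibly most, at 10–20 μM. Broadening fits that, although overloading could also cause it.

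Brightness doesn't rescue the measurement. Equal volumes would put twenty times more DNA in the last lane, and ethidium stains duplex in an aggregate much as it does in a tetrahedron. It also stains single strands more weakly, so those controls cannot calibrate conversion.

I could conclude that larger complexes formed, but I couldn't assign a tetrahedron yield, and the correctly folded fraction probably falls as concentration rises. I would run equal DNA masses on roughly 5–6% native polyacrylamide beside the 1 μM preparation and two- and three-strand mixtures, then measure the discrete tetrahedron band against the whole lane, including the well. Size-exclusion chromatography would give a firmer fraction. I would also repeat the concentrated assemblies at about 2, 5 and 10 mM magnesium. If they still oligomerize, I would assemble a larger volume at 1 μM, concentrate it by ultrafiltration and recheck it.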